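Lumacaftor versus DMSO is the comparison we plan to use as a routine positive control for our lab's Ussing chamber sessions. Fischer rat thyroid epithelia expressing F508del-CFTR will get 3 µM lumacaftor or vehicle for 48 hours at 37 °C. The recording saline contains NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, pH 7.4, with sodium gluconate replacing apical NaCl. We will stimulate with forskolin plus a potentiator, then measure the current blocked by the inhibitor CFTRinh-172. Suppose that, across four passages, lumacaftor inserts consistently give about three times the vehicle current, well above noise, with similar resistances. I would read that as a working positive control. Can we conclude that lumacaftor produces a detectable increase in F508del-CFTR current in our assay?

Let's see whether anything could run short during the recording. Replacing apical NaCl leaves roughly 10 mM chloride from the other salts against perhaps 145 mM basolaterally, which is about 70 mV of driving force. Even 50 µA for half an hour moves only about a micromole of chloride, a fraction of a millimolar in a few millilitres, so the gradient should hold. There's no bicarbonate, but CFTR doesn't need it to conduct chloride, and HEPES handles the pH.

Gluconate does bind calcium, so free apical calcium will probably fall severalfold. Could that loosen the junctions? I'd still expect a few tenths of a millimolar, and the basolateral side keeps its full calcium. Both groups also see the same saline and have similar resistances, which argues against a difference in leak. The unequal solutions will create a junction potential, but a steady offset subtracts out when you take the drop after CFTRinh-172.

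What about losing the correction once the inserts leave the drug? Rescued F508del is less stable than wild type, but it leaves the surface over hours, while a recording takes tens of minutes. The potentiator is added acutely, so the destabilisation that can come with prolonged exposure has little time to develop. Any such loss would shrink your difference, as would the basolateral membrane becoming limiting at high currents, and you would be seeing threefold despite that.

Could it be some other current? CFTRinh-172 isn't perfectly selective, but FRT cells have very little native cAMP-activated chloride conductance, so inhibitor-sensitive current after forskolin is reasonably assigned to CFTR. The vehicle arm covers DMSO, and four passages make a lucky batch implausible.

So yes, that result would show that lumacaftor produces a detectable increase in F508del-CFTR current in your assay. Go ahead with it as your positive control, as planned.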